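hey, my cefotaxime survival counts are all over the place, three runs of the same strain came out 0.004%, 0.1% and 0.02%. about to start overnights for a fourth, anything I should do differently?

My best bet is variable carryover of stationary-phase persisters, so standardise the inoculum first.

1. Start three overnights from separate fresh colonies and grow each for a fixed time, say 16 hours.
2. Dilute at least 1:1,000 into warm medium and treat at the same OD600, around 0.2, since survival climbs steeply with density.
3. Use fresh cefotaxime at a fixed dose, at least 20 times the MIC, and sample at 0, 3 and 5 hours to check you've reached the plateau.
4. Wash twice, plate enough for 30 to 300 colonies, and recount at 48 hours for late growers.

Split one culture into three treatment flasks too. If those disagree, look at washing and plating. If only the separate overnights disagree, add a second round of dilution and regrowth.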